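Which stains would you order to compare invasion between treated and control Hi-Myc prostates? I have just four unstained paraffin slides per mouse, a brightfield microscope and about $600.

I'd use adjacent slides, one for H&E, one for smooth muscle actin (SMA) and one for keratin 5 (or p63), both with DAB. H&E identifies invasion, SMA flags suspect borders and keratin 5 shows whether basal cells remain. These can be sparse, so save the fourth to confirm their absence, or for a repeat.

Choose rabbit primaries to avoid mouse IgG background, and optimise on spare tissue, with benign glands as positive controls. Two small vials and a polymer kit could use your whole budget, so drop SMA if quotes run high.

Score the same lobe blind, comparing incidence and foci per tissue area with each mouse as one replicate. Require nests or single cells in the stroma, because cribriform PIN can lose nearly all its SMA ring while keeping basal cells. Report definite carcinoma (infiltrating glands with no basal cells) separately from apparent microinvasion (small stromal buds, which may retain some).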